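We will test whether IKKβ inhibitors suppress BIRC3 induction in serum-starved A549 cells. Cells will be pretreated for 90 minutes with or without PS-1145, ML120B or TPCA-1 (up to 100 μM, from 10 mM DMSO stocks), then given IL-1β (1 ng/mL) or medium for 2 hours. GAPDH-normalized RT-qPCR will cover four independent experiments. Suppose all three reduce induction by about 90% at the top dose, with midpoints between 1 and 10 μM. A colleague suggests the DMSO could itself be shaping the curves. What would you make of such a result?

The solvent can be followed from stock to well. Diluting a 10 mM stock to 100 μM gives 1% DMSO, but midpoints of 1 to 10 μM correspond to only 0.01 to 0.1%, assuming the solvent is diluted along with the drug. A549 cells generally tolerate those lower levels with little change over three and a half hours. For DMSO to generate the curves, it would have to remove nearly half of a strong IL-1β response at 0.1% or less, which is implausible. At 1%, a modest effect is possible, but most of the inhibition has already occurred by then. Even if solvent alone cut induction by 20%, a residual response of 10% would become 12.5% after correction, changing inhibition from 90% to about 88%.

The transcript can be followed in the same way. BIRC3 mRNA is made, partly degraded, extracted and expressed relative to GAPDH. Cell loss and extraction losses affect both transcripts and largely cancel. A false tenfold fall through normalization would require a comparable rise in GAPDH per cell, which is not credible for an abundant, stable message over this interval. The solvent itself leaves with the medium and washes, so it does not reach the PCR.

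The drugs could also reach other kinases at 100 μM. That limits what the top dose alone can show, but suppression at low micromolar concentrations by both the β-carbolines, PS-1145 and ML120B, and the unrelated TPCA-1 points to their shared target.

The result would show that these inhibitors suppress most IL-1β-induced BIRC3 expression, and would strongly support dependence on IKKβ and NF-κB signalling. DMSO might shift the lower plateau slightly, which a 1% vehicle control with and without IL-1β would quantify, but it would not explain the curves or materially move their midpoints.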